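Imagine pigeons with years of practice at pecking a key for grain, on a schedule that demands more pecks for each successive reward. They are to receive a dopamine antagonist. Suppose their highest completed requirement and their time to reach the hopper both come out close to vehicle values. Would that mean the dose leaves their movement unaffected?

Both scores come from rehearsed, cued actions, and neither counts movement between those actions. Steady scores therefore cannot establish steady activity. In trained male mice, some sulpiride dosing lowers activity without detectably changing such scores, which makes this a risk to check in pigeons.

The missing quantity is movement per unit time, so count beam crossings during the task and divide by minutes. Calculate each bird's percentage change from vehicle separately for activity and both scores, then compare confidence intervals. Call movement unaffected at that dose and delay only if the activity intervals also exclude meaningful change.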